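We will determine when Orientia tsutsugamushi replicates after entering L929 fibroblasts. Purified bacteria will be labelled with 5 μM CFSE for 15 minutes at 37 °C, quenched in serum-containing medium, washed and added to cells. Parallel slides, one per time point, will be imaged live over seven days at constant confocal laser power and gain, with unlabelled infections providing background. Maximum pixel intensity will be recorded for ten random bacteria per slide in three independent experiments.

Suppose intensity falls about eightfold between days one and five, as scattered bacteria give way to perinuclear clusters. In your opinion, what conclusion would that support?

CFSE attaches covalently to bacterial proteins, which are shared between daughters at division. Intensity per bacterium should therefore roughly halve each generation, making an eightfold fall above background equivalent to about three doublings.

The main alternative is loss of signal without division. To explain the whole result, it would have to remove nearly 90% of the fluorescence in four days. Each slide is imaged at only one time point, so bleaching does not accumulate across the series. Unreacted dye and rapidly degraded proteins should largely be gone before the day-one baseline. By then, Orientia has also escaped into the near-neutral cytosol, so acid quenching is an unlikely cause of progressive dimming. Slower protein turnover could contribute, but probably accounts for only part of such a large decline.

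Clustering raises a separate measurement concern. Light from neighbouring bacteria can increase a cell's maximum pixel value, and the dimmest cells may be missed during selection. Both effects would understate the decline, so neither would create it. Orientia also travels towards the nucleus along microtubules, meaning that location alone does not prove growth, although the perinuclear region is its usual replication site and clusters there fit the dilution result.

The result would support intracellular replication between days one and five, amounting to roughly three divisions. That corresponds to an average doubling time of about 32 hours, a rough figure because of protein turnover, optical overlap and any initial lag. The intermediate slides should locate the onset of sustained dimming, while a later plateau near background would not by itself show that replication had stopped.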